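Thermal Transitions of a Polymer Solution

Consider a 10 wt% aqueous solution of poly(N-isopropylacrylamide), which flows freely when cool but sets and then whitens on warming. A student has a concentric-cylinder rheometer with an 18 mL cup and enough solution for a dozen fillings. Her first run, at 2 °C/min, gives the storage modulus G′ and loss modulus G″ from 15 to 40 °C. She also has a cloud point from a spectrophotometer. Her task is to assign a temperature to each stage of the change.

Most people would take the rise in G′ as gelation and perhaps subtract a little for the sample lagging behind the heater. That subtraction may enlarge the error. On a steady ramp,

reading − sample temperature ≈ heating rate × (sample lag time − sensor lag time).

A sensor inside a bob that receives its heat through the liquid could be the slower of the two, so the transition would already read low. This mechanism is unproven, and experience varies among laboratories. Each user must establish the direction on their own instrument, and the rate dependence of a turbidity measurement cannot supply it.

The essential step is a series of ramps, for example at 2, 1, 0.5 and 0.2 °C/min, at small strain and 5 rad/s. Use a new filling or a long cold hold for each, since associations are slow to disperse. Plot the G′ upturn against rate and accept only the plateau at the slow end, going slower if none appears. Verify any offset with an immersed thermocouple. Slow heating also preserves features that fast ramps erase.

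Check that the upturn is unchanged between 1 and 30 rad/s, and record it as the pre-gel onset. It may precede gelation by a couple of degrees and clouding by more.

Locate the gel point with isothermal sweeps, as the temperature where tan δ = G″/G′ does not vary with frequency. With δ in radians, n = 2δ/π. The corresponding point on a ramp is the crossing of G′/cos(nπ/2) and G″/sin(nπ/2). The plain crossover comes too late when n exceeds 0.5.

Finally, provided gelation precedes clouding, estimate the spinodal by plotting [G″²/(G′T)]^(2/3) against 1/T, with T in kelvin. Fit only the last straight stretch between the gel and cloud points, because cluster growth alters the earlier slope. The line reaches zero at the reciprocal spinodal temperature, which should be checked against the local minimum in G″.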